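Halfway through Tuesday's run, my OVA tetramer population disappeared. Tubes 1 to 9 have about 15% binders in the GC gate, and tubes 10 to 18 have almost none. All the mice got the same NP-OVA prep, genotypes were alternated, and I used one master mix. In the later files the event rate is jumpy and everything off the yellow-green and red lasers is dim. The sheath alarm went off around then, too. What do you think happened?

Most likely the sheath ran low and drew air into the fluidics. Unstable flow changes the travel time between lasers, so the laser delays no longer match and signals from the other lasers drop while the reference laser, usually blue, looks normal. That would erase a PE or APC tetramer population.

Plot the tetramer and another affected channel against time for tubes 9 to 11. A simultaneous drop supports this. Then run QC beads as you work through these causes:

- For trapped air, refill the tank, bleed the sheath filter, prime twice and run water for five to ten minutes.
- If flow stays erratic, check the tank lid, gasket and connectors for a pressure leak after the refill.
- If the beads remain dim or broad, clear a possible partial clog with ten minutes of cleaning solution followed by water, then ask the core to check pressure and delays.

Exclude the affected measurements from tubes 10 to 18, since regating or compensation cannot recover the missed signal. Tubes 1 to 9 are usable if their time traces are steady.

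If you have fixed leftovers, filter and rerun them once QC passes, including an early tube to control for storage. Otherwise, repeat with new mice of both genotypes. Next time, start with a full tank and keep a red-laser channel plotted against time.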